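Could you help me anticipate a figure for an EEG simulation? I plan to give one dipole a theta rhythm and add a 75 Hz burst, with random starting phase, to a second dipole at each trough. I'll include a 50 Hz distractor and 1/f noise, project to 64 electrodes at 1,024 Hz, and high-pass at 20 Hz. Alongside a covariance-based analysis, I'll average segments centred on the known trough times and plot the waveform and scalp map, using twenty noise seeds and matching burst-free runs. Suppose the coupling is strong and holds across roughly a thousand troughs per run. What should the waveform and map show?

A trough-centred average preserves activity whose voltage has a consistent sign at each time relative to the trough. Here the burst envelope is locked to theta, but its 75 Hz carrier starts at a random phase, so positive and negative deflections cancel. Across a thousand troughs, the remaining amplitude is roughly one over the square root of a thousand, or 3% of a single burst. Stronger bursts enlarge this remnant without making its phase reproducible.

The burst-free runs differ only in the bursts, whose expected average is zero, so both conditions have the same expected waveform. If paired runs share identical noise, subtraction will expose the small remnant with the second dipole's topography. That is incomplete cancellation, which shrinks as more troughs are added.

Other signals need not cancel as well. Theta is perfectly aligned, so whatever leaks through the 20 Hz high-pass survives averaging, although a steep filter should make this negligible. The 50 Hz distractor will survive if it keeps a fixed phase at the troughs, as it would with exactly periodic 5 Hz theta. Letting theta frequency drift prevents this. Either contaminant would appear equally in the burst-free runs.

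The waveform should therefore be nearly flat, with at most a small 75 Hz ripple whose phase changes as the burst phases are redrawn. The voltage map should be weak and inconsistent, showing residual noise and perhaps a faint second-dipole pattern of arbitrary sign that fades across seeds. To display the coupling, filter around 75 Hz and take power before averaging, then subtract the burst-free result. That should give a clear peak at the burst time and a power map reflecting the second dipole. The covariance analysis should also recover that source, because covariance does not depend on a consistent carrier phase.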